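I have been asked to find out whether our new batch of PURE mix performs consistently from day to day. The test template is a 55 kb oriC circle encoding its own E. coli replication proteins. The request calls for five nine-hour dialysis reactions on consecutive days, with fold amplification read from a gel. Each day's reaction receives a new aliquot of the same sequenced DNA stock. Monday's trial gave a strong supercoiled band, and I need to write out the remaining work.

Five reactions with a large self-replicating circle make me think about deletion products. They become a problem when one reaction seeds the next. A circle probably breaks and is religated into something shorter, which uses the shared proteins and gains ground with every transfer. For that design I would try 8% dextran 200,000 to limit their formation.

Here, though, every day starts from the sequenced stock. Nothing made on Monday enters Tuesday's reaction, so nothing can build up over the week. Adding dextran would also change the mix I am supposed to be assessing. I will run the ordinary assay.

1. I will thaw one aliquot each of template and mix daily, keeping our usual accessory proteins unchanged.

2. I will assemble three 10 µl reactions at 50 pM template, so that I can estimate pipetting scatter within a day.

3. Each will be dialyzed against 150 µl of outer buffer across a 6–8 kDa membrane, shaking at 37°C for nine hours.

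4. To let intermediates finish, I will dilute a sample fivefold into replication buffer with supercoiling and repair enzymes and RNase A, then hold it at 37°C for 15 minutes.

5. I will run it on 0.5% agarose beside a dilution series of the stock and quantify the full-length supercoiled band. A little linear DNA or signal in the well is normal.

6. After correcting for the fivefold dilution, I will divide output by input. I will not add up doublings across days, since these are independent reactions.

7. I will report the daily means and compare their spread with the scatter among replicates.

If Friday's yield is low, I will look at reagent storage, handling and incubation temperature, as I would for any batch check.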